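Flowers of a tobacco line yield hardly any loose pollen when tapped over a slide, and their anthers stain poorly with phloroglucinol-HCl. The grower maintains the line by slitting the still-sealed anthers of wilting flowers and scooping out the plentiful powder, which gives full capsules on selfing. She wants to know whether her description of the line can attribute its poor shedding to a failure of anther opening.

Attribute the poor shedding to failed opening, as she proposes. The reason follows from how pollen reaches the slide. Approximately,

grains shed = N × S × R,

where N is the number formed, S is the fraction surviving to maturity, and R is the fraction of survivors released.

A low count can come from any of these terms. Phloroglucinol color measures none of them, since it depends mainly on coniferaldehyde residues in the wall. An anther can lose that color while remaining lignified and opening normally. When only color and shedding are known, abortion (low S) therefore cannot be distinguished from trapping (low R), and someone must look at the anther and inside it.

This grower does so whenever she propagates the line. Plentiful, fertile powder means that N × S is ample, and anthers still sealed at wilting mean that R is near zero. She can record failed dehiscence without further tests, adding that the pale stain suggests altered lignin content or composition.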